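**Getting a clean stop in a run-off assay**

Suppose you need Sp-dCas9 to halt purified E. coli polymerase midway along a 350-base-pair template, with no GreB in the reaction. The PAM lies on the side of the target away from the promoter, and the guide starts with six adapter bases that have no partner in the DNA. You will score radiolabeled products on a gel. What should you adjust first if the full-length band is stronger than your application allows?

**First action:** Remake the guide without the adapter. Six unpaired 5′ bases make dCas9 easier to transcribe through from the PAM-distal side. Adding more protein is the obvious response, but it only fills empty sites and leaves the same tail on every complex.

**If leakage remains:** A plain guide still admits around 40%. Reverse the target if you can, since the PAM-proximal block is nearly total. Otherwise, attach the reverse complement of the plain guide's first six or seven bases to its 5′ end. This inverted repeat lowers leakage to about 10% without GreB, most likely by bridging the DNA bubble.

**Confirmation:** These extension effects have been established at only one target, so compare the guides at yours. Run single-round replicates with matched occupancy and timing, alongside no-dCas9 and PAM-proximal controls. If the proximal control fails, investigate binding. If the adapter increases only distal yield, you have located the fault without establishing its mechanism. Retire that guide and use whichever adapter-free version gives the faintest full-length band.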